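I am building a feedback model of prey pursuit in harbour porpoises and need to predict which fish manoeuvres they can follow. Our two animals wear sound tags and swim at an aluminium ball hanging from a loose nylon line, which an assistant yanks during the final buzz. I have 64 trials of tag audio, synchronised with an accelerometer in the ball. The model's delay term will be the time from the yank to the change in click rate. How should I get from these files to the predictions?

Your predictions depend on where that delay starts. The accelerometer fires while the line tightens and the ball swivels, which hardly alters the echo. That can add around 100 ms, doubling the delay and making your model porpoise far too sluggish.

1. Filter the audio to 100–250 kHz, take the Hilbert envelope, and plot the segment after each click as a decibel column, with range = sound speed × delay / 2.
2. Put time zero at the tip of the V where the ball's range switches from falling to rising. Drop blurred or gradual turns.
3. In 50 ms bins spanning ±500 ms, find the fraction of inter-click interval changes that are positive. Your delay is the first bin after zero exceeding chance, estimated from 1,000 random pairings that apply one trial's buzz-start-to-zero time to another's buzz.
4. Grade each yank by gravity-free RMS acceleration over the 500 ms after the first transient, since the delay describes fast escapes.

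The tip slightly follows the first real displacement. If responses appear by zero, also run the model with a delay measured from the trace's first slope change.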